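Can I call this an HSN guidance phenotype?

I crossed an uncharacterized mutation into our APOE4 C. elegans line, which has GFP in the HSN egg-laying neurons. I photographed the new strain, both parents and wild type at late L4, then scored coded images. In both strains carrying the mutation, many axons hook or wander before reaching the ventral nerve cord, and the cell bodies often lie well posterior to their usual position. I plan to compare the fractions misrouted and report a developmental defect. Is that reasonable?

A crooked axon can have grown that way or changed shape later, and the age at which the bend appears is what separates the two. This matters in APOE4 adults. Their HSN axons nearly always project normally at L4, from correctly placed cell bodies, and kinks and hooks become more common by adult day 3. Calling those shapes guidance errors would throw away a sign of age-related dysfunction.

Your pictures, however, were taken at late L4. The routes were wrong before adulthood began, so change during adulthood cannot explain them. The posterior cell bodies agree, since HSNs migrate forward from the tail in the embryo. Larvae also have no internally hatched offspring to distort the neuron, so you have no need to sterilize them.

Go ahead as planned. For each strain, divide misrouted axons by axons scored, and compare the counts with a chi-squared test. Measure soma distance from the vulva and nerve cord to document the displacement. Then report a developmental defect in axon guidance and cell position associated with your mutation.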